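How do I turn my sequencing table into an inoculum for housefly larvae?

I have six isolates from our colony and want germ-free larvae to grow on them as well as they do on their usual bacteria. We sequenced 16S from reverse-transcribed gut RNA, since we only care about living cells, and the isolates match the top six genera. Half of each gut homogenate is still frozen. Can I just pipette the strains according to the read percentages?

Best answer: Ribosomal RNA per cell varies with taxon and growth state, whereas you mix an inoculum by cell number. Your table could therefore inflate the leading genus or put the wrong one first. Badly proportioned, even the right strains can give worse survival than no bacteria.

Sequence DNA from the frozen halves. Divide each chosen genus's mean abundance by the sum for all six, and mix suspensions of equal viable density in those fractions. Results differ between labs, so check survival and weight against both germ-free and naturally colonized larvae.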